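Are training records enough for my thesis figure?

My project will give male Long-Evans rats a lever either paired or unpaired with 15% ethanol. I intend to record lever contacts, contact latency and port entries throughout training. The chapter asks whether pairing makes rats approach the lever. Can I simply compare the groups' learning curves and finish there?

Yes. Extra sessions matter when you ask whether an ethanol cue reinforces a new response. There, a first nose-poke test can miss a preference that only sign-trackers show, on some later days. You would then plan about four daily tests and check the timing yourself, as it varies among labs.

Your chapter concerns conditioned approach, which the training records measure directly. Plot contacts, latencies and port entries across sessions, compare paired with unpaired rats, and describe the outcome as approach. Go ahead with your design.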